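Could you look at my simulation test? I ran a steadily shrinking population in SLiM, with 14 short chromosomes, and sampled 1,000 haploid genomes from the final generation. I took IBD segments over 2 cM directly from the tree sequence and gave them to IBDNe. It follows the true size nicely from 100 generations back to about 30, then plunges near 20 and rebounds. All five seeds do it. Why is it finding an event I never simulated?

My best bet is an artefact of close relatives in your sample. IBDNe fits a flexible curve to segment lengths that only loosely date ancestors, so siblings can produce a dip near 20 generations even with perfect calls. Five matching seeds suggest a systematic bias, which I'd investigate in this order:

1. Use the tree sequence to remove segments whose common ancestor lived less than 1.5 generations ago, then rerun. This can greatly reduce the dip, but may not work in every setup, so compare before and after across your seeds.
2. Short chromosomes may be distorting the fit. Long segments anchor recent sizes, and chromosome ends truncate them. Rerun the same demography with chromosomes of 100 cM or more.
3. Your extraction may split segments. In tskit, ibd_segments breaks them when the genealogical path changes, even if the ancestor stays the same. Try merging adjacent pieces with the same ancestor before applying the 2 cM cutoff, and make sure none cross chromosome boundaries.
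4. The input may violate IBDNe's diploid assumptions. Check how haploid genomes were assigned to individuals and whether the map reflects the realised recombination rate.

If a dip remains, compare your segment length histogram with the expectation under the true history, allowing for finite chromosomes. A mismatch implicates the input, while agreement implicates the fitting. A dip that moves with mincm at 3 and 4 is methodological, but keep 2 for your estimates, since higher cutoffs retain relatives' long segments and degrade older estimates.

If it persists, compare HapNe-IBD and run a constant size control before interpreting similar dips in real data.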